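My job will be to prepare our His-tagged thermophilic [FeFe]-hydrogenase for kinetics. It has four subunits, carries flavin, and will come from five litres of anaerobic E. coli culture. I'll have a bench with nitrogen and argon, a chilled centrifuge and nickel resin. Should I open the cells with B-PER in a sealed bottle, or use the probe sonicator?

The bottle appeals to me, with no heating and no air stirred in. But I notice that I am rating a treatment by how mild it looks. Avoiding the obvious stresses says little about what else a protein needs to keep working, and purification by a tag won't reveal the damage. If the bottle fails me, I'll still collect an eluate, divide its rate by a mass of mostly idle protein, and report a turnover number that is far too low.

Which method this enzyme prefers can only be learned by experience, and the answer is sonication in a protective buffer. The B-PER route can leave it more than 40 times less active. That knowledge is limited to one enzyme and has no established explanation, so I shouldn't drop any of the additives.

I'll suspend the cells in 50 mL of binding buffer with 1 mM dithiothreitol, 2 mM flavin mononucleotide, lysozyme and DNase I. Oxygen needn't deter me, as nitrogen-saturated solutions and argon over the sample are enough. With the tip submerged and the vessel in ice water, I'll deliver 20 minutes of 5-second pulses over 40 minutes at 20% amplitude. Then I'll spin, load the column promptly, and check specific activity in both extract and eluate before starting kinetics.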